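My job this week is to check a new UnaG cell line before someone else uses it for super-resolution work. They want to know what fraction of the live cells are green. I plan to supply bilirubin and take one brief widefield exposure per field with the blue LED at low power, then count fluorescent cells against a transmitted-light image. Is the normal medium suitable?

I would want glucose oxidase and catalase with the bilirubin if I were localizing single molecules under strong laser light. There, oxygen shortens each bright period and costs precision. Here I am taking one dim, brief exposure, so bleaching will be negligible. My count depends on seeing whole cells above background, and neither blinking nor photons per flash limits that. Removing oxygen would disturb the cells without improving the answer. I'll keep the normal aerated medium with bilirubin, take the pictures and count the green cells.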